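A parasitologist might reasonably assume that DNA from an automated kit is ready for PCR. With cat faeces, however, inhibitors can come through the extraction and conceal intestinal parasites. Washing the faeces with chloroform and methanol beforehand reduces the interference.

Protein chemists face something similar when digesting blood plasma. Its small solutes, possibly salts, hold back the protease Alcalase even in dilute runs, and dialysis improves cleavage. In each case the starting material supplies its own inhibitor.

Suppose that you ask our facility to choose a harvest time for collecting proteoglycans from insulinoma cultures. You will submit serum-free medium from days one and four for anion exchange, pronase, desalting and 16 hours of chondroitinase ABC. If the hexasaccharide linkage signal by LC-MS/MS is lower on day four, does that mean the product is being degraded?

Each harvest brings its own impurities to the enzyme, so less product can simply mean less reaction. Your medium stands where the faeces and plasma did, and its inhibitors are nucleic acids captured by the exchanger. They can leave chondroitinase digests dominated by octasaccharides. Older cultures may shed more of them, leading you to reject the richer harvest.

Neither a lipid solvent nor dialysis is suited to removing long nucleic acids. Have both desalted harvests treated with benzonase for two hours at 37 °C, with magnesium present, then heated and ultrafiltered before the lyase. Ask us also to count remnants carrying one to four extra disaccharides before you choose a day.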